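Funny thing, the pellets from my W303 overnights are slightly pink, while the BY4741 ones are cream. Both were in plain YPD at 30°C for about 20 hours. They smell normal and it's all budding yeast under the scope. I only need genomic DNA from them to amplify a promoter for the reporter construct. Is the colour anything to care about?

No, that's normal for W303, so go ahead with the DNA prep. Standard W303 carries the ade2-1 mutation, which blocks adenine synthesis. Once the cells have used up the adenine in YPD, as they often do overnight, an intermediate builds up and forms a red pigment in the vacuole. BY4741 has a working ADE2 gene, so it stays cream.

The pigment won't interfere with a normal extraction or PCR. A pellet from 1 to 1.5 mL of culture is plenty, and 10 to 50 ng of genomic DNA in a 50 µL reaction with a proofreading polymerase is a good starting point.

Do decide which strain you want the promoter from, since the two backgrounds differ at some positions. BY4741 is derived from S288C and should match the reference genome, so I'd use that unless you specifically want the W303 version. If you do clone from W303, check any sequencing mismatches against a W303 assembly before blaming the polymerase.

If you later assay the reporter in W303, add about 40 mg/L adenine sulfate to the YPD and harvest in log phase. That keeps the cells from running short of adenine and limits the pigment, whose autofluorescence can be a nuisance with fluorescent reporters.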